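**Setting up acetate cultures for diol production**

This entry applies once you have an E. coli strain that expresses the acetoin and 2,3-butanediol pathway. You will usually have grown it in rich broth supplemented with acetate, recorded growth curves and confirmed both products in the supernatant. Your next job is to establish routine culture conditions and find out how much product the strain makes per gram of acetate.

1. Leave out yeast extract. It can give healthy growth with almost no diol from acetate, which no background correction will remedy.
2. Prepare well-buffered mineral medium with trace metals, 5 g/L acetate and 0.88 g/L aspartate. Aspartate helps growth begin and needs no replenishing.
3. Include, in mg/L, thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Omitting vitamins can cost about half the yield in reactors.
4. Use an ldhA adhE deletion host where possible, because it can produce more even in aerated cultures.
5. Inoculate washed cells at OD600 0.5 and incubate at 30°C. Washing limits nutrient carryover.
6. Run matching flasks without acetate, because aspartate also gives rise to product. Deduct their summed diols from those of the acetate flasks, then divide by acetate consumed. Expect roughly 0.05 g/g.
7. Repeat at several aspartate levels, including none, and adopt the lowest that maintains net output. The recipe rests on limited work in E. coli W, and requirements vary by strain.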